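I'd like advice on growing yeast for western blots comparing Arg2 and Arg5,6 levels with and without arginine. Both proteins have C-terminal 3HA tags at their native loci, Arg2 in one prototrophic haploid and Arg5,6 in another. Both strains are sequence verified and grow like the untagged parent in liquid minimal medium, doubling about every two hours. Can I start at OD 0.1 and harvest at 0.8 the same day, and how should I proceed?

Yes, go ahead. C-terminal tags on Arg2 and Arg5,6 can cause an arginine requirement when they share a cell. Yours are in separate strains, and you have already measured the growth of the very strains you will harvest, so the usual calculation applies.

You need log2(0.8 / 0.1) = 3 doublings, which will take about six hours, plus any lag.

1. Pick three colonies of each strain as replicates. Include the untagged parent to identify nonspecific antibody bands.
2. Grow overnight starters from each colony at 30 °C in minimal medium with and without 1 mM arginine. Inoculate lightly so that they are still growing in the morning.
3. Dilute each starter to OD 0.1 in 20 mL of the matching warm medium, and shake in a 100 mL flask.
4. Read the OD every couple of hours, and more often near the end. Harvest each culture when it reaches 0.8 so that growth phases match.
5. Pellet 3 mL, wash with water, and resuspend in 200 µL of 0.1 M sodium hydroxide. After five minutes at room temperature, pellet again, remove the liquid, and heat in 50 µL of SDS sample buffer at 95 °C for three minutes.
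6. Spin down the debris, run equal amounts of extract on a gel, and transfer. Keep samples you will compare on the same membrane.
7. Image a total protein stain, then block and probe with anti-HA. Use a dilution series of one extract to confirm that the signals are in the linear range.
8. Subtract background, divide each band by its lane's total protein signal, and calculate the ratio with arginine to without it for each replicate. Report the mean and spread.

Arg5,6 is cleaved after mitochondrial import, so expect its main HA band at the size of the tagged reductase, and quantify that band.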